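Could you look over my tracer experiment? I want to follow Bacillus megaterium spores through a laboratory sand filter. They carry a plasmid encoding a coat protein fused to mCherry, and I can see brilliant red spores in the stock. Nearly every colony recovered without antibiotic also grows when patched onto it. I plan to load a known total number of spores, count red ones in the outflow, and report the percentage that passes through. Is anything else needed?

Find out what share of your stock is actually red. Your patching shows that viable spores carry the marker, but a visible spore also needs its mother cell to make the fusion, which must then mature, assemble and remain attached. A plasmid strain can exceed 99% resistance and still yield many dark spores. Those would pass through uncounted and make your filter look better than it is.

I would move the fusion, with its native promoter and ribosome binding site, into a neutral chromosomal site as a single copy. Expect a fainter tracer that labels more consistently, and check that you can still detect it in outflow water.

For each stock, pick about 300 spores in brightfield before viewing fluorescence, and score them against untagged spores. Calculate p = red spores / spores scored. Passage is then red spores recovered / (p × total spores loaded), provided the label survives filtration.

Integration can label more than nine spores in ten, but that experience is limited to exosporium proteins of one species, so use your own measured p.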